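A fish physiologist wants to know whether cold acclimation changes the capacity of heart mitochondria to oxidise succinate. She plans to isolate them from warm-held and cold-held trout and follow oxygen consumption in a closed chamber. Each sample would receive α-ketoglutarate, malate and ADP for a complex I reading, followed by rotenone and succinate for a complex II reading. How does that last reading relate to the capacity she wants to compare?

Begin with what produces the signal. Succinate must enter the matrix and be oxidised by succinate dehydrogenase before its electrons reach oxygen. The reading therefore depends on delivery and inhibition as well as on how much enzyme is present. Rotenone blocks complex I, but it removes nothing from the chamber.

Earlier substrates thus have two conceivable routes to the result, with no clear favourite. Transamination might leave extra oxaloacetate, a known inhibitor of the enzyme, or α-ketoglutarate might compete with succinate for transport.

In mouse brain mitochondria, the succinate rate is lower by some 40% or more after α-ketoglutarate/malate than after glutamate/malate, and groups about a fifth apart can look alike. Now write each reading as capacity multiplied by the fraction expressed. Dividing one group's reading by the other's gives their capacity ratio only if those fractions are equal. A shared correction factor cancels out and repairs nothing.

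Trout heart may behave similarly, which she can check by running one preparation with each start. Since the substitution costs almost nothing, she should begin her comparison with glutamate/malate and measure α-ketoglutarate oxidation in another aliquot.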